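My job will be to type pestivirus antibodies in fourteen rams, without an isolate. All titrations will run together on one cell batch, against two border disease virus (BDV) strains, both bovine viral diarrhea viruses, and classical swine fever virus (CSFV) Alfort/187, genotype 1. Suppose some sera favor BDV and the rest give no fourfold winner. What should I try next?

Variation between runs would be the obvious suspect, but there will be only one run.

What catches my eye is that an entire species hangs on a single detector. Close kin needn't share the feature that a test depends on, and those without it get counted as strangers. Listeria screening has this trouble: near-identical isolates can lack their lineage's PCR marker gene and be wrongly discarded.

Alfort/187 is my marker. If it underreads antibodies to a CSFV relative, I'll just be ranking weak cross-reactions, and even the apparent BDV assignments could be wrong.

One strain isn't enough for CSFV. Sheep infected with a related ovine pestivirus can give just this muddle while strongly neutralizing genotype 2, though that knowledge rests on one isolate. Another genotype 1 strain is unlikely to help. I need genotype 2 Diepholz and Catalonia01, ideally with the ovine virus, and I'll put them in the first round instead of waiting. Using each species' highest endpoint, I'll report probable BDV only if it also beats genotype 2. A consistent fourfold genotype 2 lead goes to the veterinary authority to exclude swine fever.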